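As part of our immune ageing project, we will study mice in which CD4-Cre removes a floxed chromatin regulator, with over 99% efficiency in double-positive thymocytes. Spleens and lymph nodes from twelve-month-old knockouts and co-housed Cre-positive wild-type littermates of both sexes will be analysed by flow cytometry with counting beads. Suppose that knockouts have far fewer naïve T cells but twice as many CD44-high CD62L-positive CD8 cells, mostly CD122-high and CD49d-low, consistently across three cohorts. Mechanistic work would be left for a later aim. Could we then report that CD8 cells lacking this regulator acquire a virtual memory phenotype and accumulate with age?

I have little reason to doubt the phenotype. Counting beads show an absolute increase, so this is more than a proportion inflated by the loss of naïve cells. Cre-positive, co-housed littermates cover Cre toxicity and shared exposure, and three cohorts make chance unlikely. High CD122 with low CD49d fits virtual memory better than conventional antigen-experienced memory.

But do the cells I am counting lack the regulator? Deletion was measured in double-positive thymocytes, and these are peripheral cells after a year of selection. If losing the regulator impairs survival or proliferation, as the naïve deficit suggests it might, the rare cells that escaped deletion have a large advantage. A hundredfold expansion takes only about seven net doublings, easily achieved in twelve months. Mature CD8 cells also largely stop expressing CD4-Cre, so I cannot count on later deletion to catch them.

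The knockout changes their surroundings too. With far fewer naïve T cells, more IL-7 and IL-15 may be available per cell, and the resulting homeostatic proliferation produces just this CD44-high, CD122-high, CD49d-low phenotype. Cells in control mice face no such vacancy. The expanded population could therefore consist of undeleted cells responding normally to lymphopenia, and that would reproduce in every cohort. Whether truly deleted cells convert for intrinsic or environmental reasons can wait for the mechanistic aim, but their genotype is part of the descriptive claim itself.

I also have only one age. A twofold excess at twelve months could have been there at two months.

I would report only that twelve-month-old knockout mice have fewer naïve T cells and more CD8 cells of virtual memory phenotype. The risk that escapees make up much of that population is too substantial for the proposed wording. Before using it, I would quantify deletion in sorted virtual memory cells from the old knockouts and add a young cohort to establish accumulation with age.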